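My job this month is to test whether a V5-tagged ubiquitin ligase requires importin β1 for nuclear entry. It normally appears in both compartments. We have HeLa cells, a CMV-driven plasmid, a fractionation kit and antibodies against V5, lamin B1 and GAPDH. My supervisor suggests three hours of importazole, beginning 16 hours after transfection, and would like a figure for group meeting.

My first instinct is to look for protein leaving the nuclear lane and turning up in the cytosolic one. But that only works if the total stays put, and importazole can deplete transiently expressed proteins even this quickly. A true block might roughly halve the nuclear band while slightly weakening the cytosolic band. Reduced plasmid expression is one untested explanation, and long-lived lamin and GAPDH may give me no warning. What I need to show is nuclear loss beyond the general decline.

1. Above all, I'll transfect parallel dishes with a non-nuclear V5 protein, also under CMV. Both constructs get drug and vehicle.

2. I'll save some whole lysate from every dish, fractionate the rest, and probe both fractions for both markers to check purity.

3. I'll calculate N as nuclear V5 divided by lamin, and C as cytosolic V5 divided by GAPDH.

4. I'll take the control's nuclear signal as background and its cytosolic change as my estimate of the general decline.

5. Within each of at least three independent experiments, I'll work out R = (N_drug/N_vehicle)/(C_drug/C_vehicle). A uniform drop cancels out.

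6. I'll call import impaired if R is reproducibly under one and the control has no similar nuclear loss. Matching proportional losses would point to lower abundance alone. If the ligase's nuclear band sits near background, I can't trust R.

7. I'll blot the saved lysates for both constructs. The decline rests on a few related proteins in one cell line, and other labs have mixed results, so I may not see it. The drug could also change my ligase's turnover without affecting the control. If totals plunge, I'll check viability and cut the dose or time.

If the answer is yes, I'll seek support by co-immunoprecipitating importin β1 and imaging a mutant that binds it poorly.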